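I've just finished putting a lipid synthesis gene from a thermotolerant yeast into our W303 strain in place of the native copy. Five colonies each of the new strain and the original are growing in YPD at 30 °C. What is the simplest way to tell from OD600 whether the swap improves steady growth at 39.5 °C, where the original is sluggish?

Most people would compare one growth curve straight after warming, but a real advantage can stay hidden for the first day or two. Instead, keep all ten lineages at 39.5 °C for about seven passages. Every 24 hours, measure OD600 and reset it to 0.1 in fresh YPD, moving 0.1 × final volume / measured OD600. Persist through early ties. The delay is not well characterised, so plot each passage and continue until both strains stabilise. Then compare their 24-hour densities by a two-sided Welch's t-test, using each lineage's mean across the last three passages.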